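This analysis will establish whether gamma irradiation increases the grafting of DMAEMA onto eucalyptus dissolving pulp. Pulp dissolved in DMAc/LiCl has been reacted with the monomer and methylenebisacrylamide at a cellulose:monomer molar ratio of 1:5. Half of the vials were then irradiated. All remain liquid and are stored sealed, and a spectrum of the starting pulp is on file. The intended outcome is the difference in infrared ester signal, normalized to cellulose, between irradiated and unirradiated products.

Ester signal in these products arises both from chains on cellulose and from separate crosslinked PDMAEMA particles about 30 µm wide. Direct precipitation would trap those insoluble particles permanently. They can supply most of the signal and exaggerate an irradiation effect severalfold, so their removal will precede any contact with water.

After an unseparated aliquot is set aside, each sample will be diluted fivefold with DMAc/LiCl (6.6 wt% LiCl), spun for 10 minutes at 1,450 × g and decanted through a 10–16 µm frit. Particles still visible under dark field will trigger further dilution and longer spinning. Clear filtrates will be precipitated in excess deionized water. All fractions will receive five days of soaking, with fresh water every second day, before vacuum drying to constant mass.

The primary outcome will be the soluble fraction's 1724/897 cm⁻¹ intensity ratio, interpreted as relative grafting without establishing bonding. Pellet mass and the unseparated ratio will be secondary outcomes. Pellets showing the 897 cm⁻¹ band will be flagged for cellulose loss. Because evidence on the size of the bias is limited, no fixed correction will be applied.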